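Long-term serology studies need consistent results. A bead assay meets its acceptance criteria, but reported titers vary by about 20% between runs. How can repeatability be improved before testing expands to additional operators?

I would run the same reference serum dilution series on every plate and report titers relative to it. A 20% between-run CV is common for bead serology, but much of it is often a shift affecting the whole plate, which a reference cancels.

You can check this with existing data. If the controls rise and fall together, divide their titers by that of one control from the same run and see whether the CV drops. If they move independently, look first at pipetting and curve fitting.

I would tighten these steps, in order:

- Standardize the dilutions, because errors accumulate along a series. Use calibrated pipettes, transfers of at least 10 µL, fresh tips and a fixed number of mixes.
- Fix incubation times, temperature, shaking and washing. Detection timing and residual wash buffer both change the signal.
- Reserve large lots of coupled beads and detection antibody, and freeze reference and control sera in single-use aliquots. Bridge new lots with about 20 sera spanning the range.
- Use one fitting method, and avoid titers that depend on an extrapolated plateau. Interpolating from the reference curve is usually steadier, provided the samples dilute in parallel.
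- Warm up and verify the reader consistently, and collect at least 50 beads per region.

Then have your current operator test 8 to 10 sera in duplicate on five or six days, making fresh dilutions each time. Include one prediluted set, since better agreement in that set points to dilution technique. A CV of 10 to 15% is a reasonable goal. Qualify new operators on the same panel against limits agreed beforehand, and chart independent low, middle and high controls to catch drift.

If the CV stays near 20%, the geometric mean of two independent runs should bring it to about 14%. Wherever possible, put all of a participant's time points on one plate, which keeps run variation out of that comparison.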